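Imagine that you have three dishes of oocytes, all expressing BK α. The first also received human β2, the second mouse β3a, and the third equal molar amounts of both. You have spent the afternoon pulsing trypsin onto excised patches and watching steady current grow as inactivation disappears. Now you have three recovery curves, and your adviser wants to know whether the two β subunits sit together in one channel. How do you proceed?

The equal doses in that third dish should catch your eye. They give you essentially β2 currents. Yes, β3a expresses nicely alone, and it inactivates two to three times faster, but it competes poorly, for reasons still unknown.

So inject again, using one batch and one set of stocks. Match β2 to α, and raise β3a to four, eight, twelve and twenty-four times that amount. Call that multiple R. Your effective β2 share is s/(s + R), where s measures β2's advantage. Allow each assembly model just one s for all the curves, and only then ask which fits better.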